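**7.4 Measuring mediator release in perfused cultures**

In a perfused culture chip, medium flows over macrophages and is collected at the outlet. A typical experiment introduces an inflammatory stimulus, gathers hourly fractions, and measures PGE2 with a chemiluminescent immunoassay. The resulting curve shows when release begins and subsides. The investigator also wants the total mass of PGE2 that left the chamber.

Timing requires only a relative prostaglandin readout, which the immunoassay generally provides unless synthesis shifts between prostaglandins. Total mass requires absolute concentrations. Antibody assays can overestimate PGE2 from activated macrophages, probably by recognizing other cyclooxygenase products, and sensitive light detection does not make an antibody more selective. Neither linear dilution nor good spike recovery excludes this error.

Measure the fractions by liquid chromatography with tandem mass spectrometry. Snap-freeze them free of cells, and add a known amount of deuterated PGE2-d4, about 2–3 ng per mL, before lipid extraction. Using a C18 column and negative mode, monitor m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the internal standard. PGD2 also gives the first transition, so verify its separation with authentic standards. Convert area ratios to nanograms with a calibration curve and divide by the volume extracted. Multiply each concentration by its fraction's full volume and sum the masses.

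Reports of immunoassay bias are mixed. Check your own system by measuring early and late fractions both ways and looking for ratios near one.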